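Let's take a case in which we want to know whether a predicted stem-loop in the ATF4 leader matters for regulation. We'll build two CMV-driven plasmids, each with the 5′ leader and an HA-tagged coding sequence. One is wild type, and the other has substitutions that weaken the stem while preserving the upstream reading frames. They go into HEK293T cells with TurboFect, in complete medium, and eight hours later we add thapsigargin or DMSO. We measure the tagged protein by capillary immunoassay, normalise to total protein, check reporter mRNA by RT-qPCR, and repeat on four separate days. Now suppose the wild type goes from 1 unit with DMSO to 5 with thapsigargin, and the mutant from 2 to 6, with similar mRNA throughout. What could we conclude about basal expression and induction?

If this misled me despite clean controls, where would I look? Transfection might itself stress the cells, raising a baseline that DMSO cannot expose. But both plasmids get the same treatment, and the wild type still rises fivefold, so the response is far from saturated. Background stress might compress both ratios, but a few substitutions are unlikely to cause enough extra stress to double expression.

The substitutions could also act through sequence rather than folding, which neither mRNA levels nor protein normalisation would reveal. Preserving the upstream reading frames removes the most obvious route, so weakened pairing is my likelier explanation. Compensatory substitutions restoring the stem would settle it.

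I'd conclude that the mutant doubles basal output at similar mRNA levels, consistent with the stem restraining translation in unstressed cells. Induction persists, with both constructs gaining four units. The fall from fivefold to threefold reflects the higher baseline, since stressed output is, if anything, slightly higher. The intact stem thus appears to help keep basal ATF4 low, but its full strength isn't needed for the response to thapsigargin.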